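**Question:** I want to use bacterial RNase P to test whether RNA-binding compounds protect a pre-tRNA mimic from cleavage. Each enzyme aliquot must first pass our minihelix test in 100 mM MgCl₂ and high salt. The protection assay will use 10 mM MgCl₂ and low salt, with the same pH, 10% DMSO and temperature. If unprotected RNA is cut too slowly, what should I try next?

**Best answer:** Most people would suspect dead enzyme, but your aliquot test excludes that. Consider what fills the background of both reactions, since a weak inhibitor becomes a strong one at sufficient concentration. Ammonium acetate, a routine mass spectrometry buffer, slows enzymatic iron-sulfur cluster assembly, possibly by competing for iron. Your counterpart is the solvent, which could make a good substrate seem uncleavable.

RNase P's DMSO tolerance can drop from 30% with a minihelix in high magnesium and salt to about 2% in conditions like yours, so expect 10% to inhibit. Before raising the enzyme concentration, compare initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO. If your compounds need more than the harmless level, make fresh stocks in PEG 200. It can support this cleavage at 10% final, but confirm solubility and titrate it against a solvent-free reaction.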